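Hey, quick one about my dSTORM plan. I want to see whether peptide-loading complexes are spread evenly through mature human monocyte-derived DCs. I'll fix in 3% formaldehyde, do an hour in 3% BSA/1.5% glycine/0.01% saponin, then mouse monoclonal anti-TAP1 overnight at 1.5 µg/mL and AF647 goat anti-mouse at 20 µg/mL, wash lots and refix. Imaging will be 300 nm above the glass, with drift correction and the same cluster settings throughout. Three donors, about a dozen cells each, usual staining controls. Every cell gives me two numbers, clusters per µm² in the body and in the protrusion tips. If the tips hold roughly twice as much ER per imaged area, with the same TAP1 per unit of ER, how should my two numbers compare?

Twice the ER per imaged area, with equal TAP1 per unit of ER, puts twice as much TAP1 in view. Cluster counts should follow unless labelling or counting distorts them.

Antibody is unlikely to run out. The primary is about 10 nM, or roughly 10^12 molecules in 200 µL, against perhaps 10^10 to 10^11 targets per well, and overnight incubation allows ample penetration.

Neighbouring clusters could merge. With a merging distance of roughly 80 nm, illustrative densities of 5 and 10 per µm² would lose about 5% and 10% of their counts, giving a ratio near 1.9. Serious compression needs several tens of clusters per µm², which would be visibly crowded.

Nonspecific binding in membrane-rich tips would have to rival specific staining to matter. That is unlikely after blocking and thorough washing, and the staining controls would reveal it.

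The tips should therefore show about twice as many clusters per µm² as the body, perhaps slightly less. This would reflect their greater ER content, with no enrichment of complexes within the ER itself. Showing that distinction experimentally would require normalizing to an ER membrane marker.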